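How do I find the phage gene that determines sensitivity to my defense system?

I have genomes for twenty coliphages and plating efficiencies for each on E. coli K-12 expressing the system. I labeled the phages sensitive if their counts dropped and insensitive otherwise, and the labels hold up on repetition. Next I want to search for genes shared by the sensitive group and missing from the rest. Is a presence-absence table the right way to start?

Best answer: Your labels come from whether infections grow into visible plaques, which an inhibited phage may still manage with a reduced burst. Some "insensitive" phages could thus be sensitive, and your filter would discard the very gene you want. Replating would only repeat the mislabeling.

First measure how all twenty multiply in liquid. Infect equally dense, equally fast-growing defense and empty-vector cultures with about one phage per 500 cells, and put that dose into plain medium as the input. Harvest at around three hours, adjusting so the control has gained at least a hundredfold and is still climbing. Remove cells and titer on a defense-free host. Take R = final/input and score log10(control R / defense R) across at least three biological replicates.

Count reproducible inhibition in either assay as sensitivity. Put only double negatives in the comparison group, and leave apparent negatives unclassified if their controls barely amplified. Then build your table, allowing for phage relatedness.

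The evidence favoring liquid covers one defense family and doesn't say how often plates miss protection, so check how many of your labels actually change.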